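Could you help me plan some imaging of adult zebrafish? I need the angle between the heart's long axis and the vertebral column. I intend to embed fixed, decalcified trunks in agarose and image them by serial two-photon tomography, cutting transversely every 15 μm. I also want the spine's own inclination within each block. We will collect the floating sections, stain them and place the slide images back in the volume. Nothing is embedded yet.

Put fluorescent spheres in the agarose, because you cannot add them afterwards. Consecutive planes may agree within 20 μm while the ends of the stack differ by a few hundred microns, mostly in one direction. This shear changes angles: 2 μm per cut tips a vertical spine by nearly 8°. Aligning on tissue would also erase real inclination, whereas every slice through a sphere has the same lateral centre.

1. Surround each trunk with fluorescent agarose beads about 90 μm across, visible in both microscopes. Aim for a few hundred per plane. Affine registration needs at least 20.
2. Segment them in each stitched plane, for instance with a U-Net and watershed. Fit radially symmetric profiles for centre, uncertainty σ and radius, discarding bad fits and implausible sizes.
3. Pair nearest neighbours in consecutive planes, keeping beads present in at least two physical sections.
4. For each bead b shared by planes i and j, write r = (x_bi − x_bj) − (d_i − d_j). Find all offsets d simultaneously by minimising Σr²/(σ_bi² + σ_bj²), with one offset fixed at zero. Do likewise for y.
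5. Subtract the offsets, then fit the heart and spine axes and take the angle between them. Each axis has a y–z inclination of arctan[(Δy − Δd_y)/Δz], where Δy is its uncorrected displacement.
6. Identify each stained section by its bead pattern, since floating sections get shuffled and flipped. Align it roughly, then fit an affine transform from its bead centres to the corrected volume. Errors of 5–8 μm are attainable.

Reserve some beads from the fit and confirm that they stand upright after correction. The drift size quoted comes from a single instrument, and pushing by the blade is only its probable cause, so plot your offsets and their uncertainties against depth and compare any trend with the cutting direction.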